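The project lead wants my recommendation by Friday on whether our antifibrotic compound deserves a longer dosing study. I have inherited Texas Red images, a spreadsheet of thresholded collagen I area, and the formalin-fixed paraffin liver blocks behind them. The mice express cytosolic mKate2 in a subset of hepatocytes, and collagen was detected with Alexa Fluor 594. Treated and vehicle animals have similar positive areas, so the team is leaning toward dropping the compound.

The pairing of mKate2 with Alexa Fluor 594 stops me. Their excitation and emission peaks are about 588/633 and 590/617 nm, so Texas Red filters accept both. The protein can stay fluorescent through fixation, embedding and dewaxing, with no antibody or retrieval needed. The spreadsheet may therefore contain:

Measured area = collagen area + reporter area above threshold − overlap.

Hepatocytes cover so much tissue that they could outweigh collagen severalfold. If treatment preserves expressing cells, that could even cancel a real fall in collagen. I need to settle this before recommending anything.

1. I will look for filled hepatocyte bodies in the existing masks. Liver autofluoresces, so these are only a clue.
2. I will dewax and rehydrate spare sections from both arms, add only DAPI, and image all candidate channels.
3. I will compare them with reporter-negative liver matched for injury, treatment and processing, holding exposure and display constant. Extra hepatocyte signal would point to mKate2. This check matters because the evidence is qualitative and comes from airway, and long fixation or heat retrieval could weaken the signal.
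4. Unless those controls show an empty channel, I will stain fresh sections using Alexa Fluor 647 and excite near 640 nm. This is the essential repair. A higher cutoff cannot distinguish equally bright signals, and masking hepatocytes could erase the collagen beside them.
5. I will verify antibody specificity in reporter-negative liver and fix a threshold from the controls, confirming that reporter-only sections score nearly zero in the new channel.
6. I will recalculate collagen as a percentage of tissue area for each mouse, then estimate the treatment difference and its confidence interval.

My recommendation will rest on that estimate. If it is not ready by Friday, I will ask to postpone the decision.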